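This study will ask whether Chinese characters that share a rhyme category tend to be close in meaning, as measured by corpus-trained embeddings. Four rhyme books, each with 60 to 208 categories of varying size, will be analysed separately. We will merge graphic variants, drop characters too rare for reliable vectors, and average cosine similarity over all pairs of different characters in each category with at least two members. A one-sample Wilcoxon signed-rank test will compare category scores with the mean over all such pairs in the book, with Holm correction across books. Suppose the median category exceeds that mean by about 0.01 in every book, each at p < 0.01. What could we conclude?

I first wonder whether unequal category sizes could manufacture this. Taking the baseline as all pairs of different characters in the book, a random category has that expected mean whatever its size. Small categories are noisier and probably right-skewed, which strains Wilcoxon's symmetry assumption, but that would tend to put the median below the baseline. It is unlikely to explain a consistent excess.

Next I ask what the vectors encode. Rhyming characters co-occur in verse, so a poetry-heavy corpus could produce a shift as small as 0.01 without shared meaning. Nothing here indicates such a corpus, and a prose-only check would address it. Related words and rhyming compounds could also contribute, but those are real links between sound and meaning, while merging variants removes the obvious duplicates.

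I would conclude that, in each book, characters sharing a rhyme category are typically slightly closer in embedding space than characters in general. That supports a weak association between rhyme and meaning as measured here. It doesn't show why the association exists or that rhyme usefully predicts any pair's meaning, and because the books share characters and history, I wouldn't count them as four independent confirmations.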